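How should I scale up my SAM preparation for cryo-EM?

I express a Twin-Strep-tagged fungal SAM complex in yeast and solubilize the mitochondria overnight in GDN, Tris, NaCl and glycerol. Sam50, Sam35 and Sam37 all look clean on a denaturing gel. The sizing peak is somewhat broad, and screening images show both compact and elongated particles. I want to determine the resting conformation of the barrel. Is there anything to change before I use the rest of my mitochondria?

Put 200 mM arginine into every buffer from solubilization through affinity elution. Your elongated particles may be inverted SAM dimers, which form in detergent through exposed barrel edge strands. Their lateral gates are open, making them a poor guide to the resting state. Sorting them out on a column or in software throws away much of what you made.

Keep everything cold, and process a small portion without arginine as a control.

1. Suspend the membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Check the buffer pH with the arginine already dissolved.
2. Add GDN last, to 2%, and mix overnight. Alternatively, use 2% LMNG for 1.5 hours.
3. Clarify the extract and bind it to Strep-Tactin.
4. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
5. Elute with that same buffer plus 2.5 mM desthiobiotin.
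6. Run the sizing column in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Arginine is no longer needed here.
7. Concentrate to about 5–6 mg/mL and run both preparations side by side on blue-native PAGE. Look for a shift toward the faster band, and verify by SDS-PAGE that all three subunits remain.
8. Inspect your two-dimensional classes for leftover pairs, since some are likely.

Do not count on rescuing your old sample, because nobody has established that arginine reverses existing dimers. The best dose is also unsettled, so use less if the native gel shows that less works. If the improvement is poor, screen other additives for their effects on thermal unfolding and aggregation, then put the hits through the same extraction and native gel test.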